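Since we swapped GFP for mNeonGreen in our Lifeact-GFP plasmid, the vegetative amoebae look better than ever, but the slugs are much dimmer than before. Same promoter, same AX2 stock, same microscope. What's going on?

My best guess is the tag's position. With its own C terminus free, mNeonGreen can be bright in amoebae but fade in slugs, possibly through degradation. I'd consider these causes in order:

1. The fusion is lost during development. Build mNeonGreen-linker-Lifeact, codon-optimized for Dictyostelium, or try Achilles (a yellow protein that works with GFP settings) if the tag must come last. The effect may not hold in every lab, so compare both orientations in amoebae and slugs with the same promoter and settings. If both fade, try a promoter active in slugs, such as pspA for prespore or ecmA for prestalk cells.
2. The brightest cells are being left behind. Excess Lifeact perturbs actin, and your better-looking amoebae may simply express more. Pick moderate clones or sort for medium brightness.
3. The new transformants are losing expression off selection, especially if you grow them on bacteria first. Maintain selection until starvation and try independent transformants.

To distinguish these, develop your GFP and mNeonGreen lines side by side and run amoebae and dissociated slugs through a cytometer with untransformed AX2. A whole population dimming more than the GFP line suggests the first cause. Losing only the brightest cells, with fluorescent stragglers on the agar, suggests the second, while many negatives at starvation suggest the third. An anti-mNeonGreen western can confirm protein loss or cleavage.

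If you need data soon, use Lifeact-GFP for slugs and keep mNeonGreen for amoebae.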